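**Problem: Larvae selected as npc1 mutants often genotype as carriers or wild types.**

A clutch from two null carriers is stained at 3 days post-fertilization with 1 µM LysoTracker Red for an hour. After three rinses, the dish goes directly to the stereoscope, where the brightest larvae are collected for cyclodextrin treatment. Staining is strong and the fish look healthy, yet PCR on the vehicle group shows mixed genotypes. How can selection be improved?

The usual practice is to pick while the stain is fresh, but at that point mutants are barely brighter than their siblings. They stand out only as the siblings lose dye, and extra quick rinses cannot substitute for that time.

Hold the rinsed clutch in dye-free egg water for about two hours, in darkness at 28.5°C. Once wild types stained in parallel have dimmed, collect larvae whose olfactory placodes, in front of the eyes, still shine strongly. About a quarter should qualify. Evidence for this sort is sparse, so confirm your next selection by PCR.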